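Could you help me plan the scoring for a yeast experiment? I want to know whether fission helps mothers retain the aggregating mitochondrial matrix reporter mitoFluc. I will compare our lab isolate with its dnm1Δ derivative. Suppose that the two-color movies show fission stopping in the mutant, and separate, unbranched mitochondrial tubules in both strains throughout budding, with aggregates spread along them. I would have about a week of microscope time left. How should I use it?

Spend it on the two strains you have.

A DNM1 deletion becomes hard to interpret when mitochondria form nets. That happens in BY4741 expressing mitoFluc, where aggregates sit mainly in the nets and fewer buds inherit them. In that background, a tubular strain that also lacks the fusion gene FZO1 passes aggregates on more often than wild type, so both mutants need reporting.

In the movies you describe, your mutant has separate tubules throughout budding. There are no nets to confound the comparison, and the single deletion has the advantage of removing only a fission gene.

Grow and image both strains under the same conditions as those movies. Record the number of aggregates in each mother and whether any enters her bud. For each strain, divide the buds receiving at least one aggregate by all buds scored. Then compare mothers with matching aggregate counts, because having more aggregates gives more chances to pass one on.

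Go ahead with your isolate and its dnm1Δ derivative, and report the difference as your test of fission.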